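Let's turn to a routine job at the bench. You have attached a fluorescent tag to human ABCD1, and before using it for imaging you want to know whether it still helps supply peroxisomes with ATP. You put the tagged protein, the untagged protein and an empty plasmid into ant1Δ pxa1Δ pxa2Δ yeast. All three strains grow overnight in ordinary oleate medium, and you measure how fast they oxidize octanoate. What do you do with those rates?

The detail an experienced eye catches is that this transporter is ABCD1. Had it been ABCD2 or ABCD3, we would be starting again with ethanol cultures. Those two readily accept the oleoyl-CoA that cells make from oleate, and it appears to crowd out ATP, although nobody should treat that mechanism as proven with purified protein. ABCD1 prefers longer chains, and its activity remains plain after oleate growth. Its troublesome fatty acid would be something like C22:0, which you never added.

So use the rates you have. For each strain, you want labelled carbon dioxide plus acid-soluble products, divided by time and cell number. Look first at untagged ABCD1, which you should expect to reach roughly three times the empty-plasmid rate or more. Then subtract that background from both constructs and compare their gains.

If the gains are similar, the tag is tolerated in this assay. If the tagged protein falls short, examine its abundance and location. And because octanoate needs CoA as well, back up any claim about ATP itself with a peroxisomal ATP sensor.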